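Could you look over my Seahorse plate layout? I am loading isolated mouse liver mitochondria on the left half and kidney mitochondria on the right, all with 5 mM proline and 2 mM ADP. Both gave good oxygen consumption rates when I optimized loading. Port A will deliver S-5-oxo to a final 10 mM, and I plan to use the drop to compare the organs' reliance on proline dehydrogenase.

Make tetrahydro-2-furoic acid (THFA) your main injection, because it inhibits proline respiration in both organs. With 10 mM S-5-oxo, expect liver wells to slow and kidney wells to carry on, which would falsely suggest that kidney does not use the enzyme. Load three ports to reach cumulative THFA concentrations of 2, 5 and 10 mM, maintain proline at 5 mM, and compare against vehicle wells. Evidence for this tissue difference is limited, so reserve separate S-5-oxo wells on each half. A kidney response to THFA supports proline dehydrogenase involvement despite S-5-oxo resistance.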